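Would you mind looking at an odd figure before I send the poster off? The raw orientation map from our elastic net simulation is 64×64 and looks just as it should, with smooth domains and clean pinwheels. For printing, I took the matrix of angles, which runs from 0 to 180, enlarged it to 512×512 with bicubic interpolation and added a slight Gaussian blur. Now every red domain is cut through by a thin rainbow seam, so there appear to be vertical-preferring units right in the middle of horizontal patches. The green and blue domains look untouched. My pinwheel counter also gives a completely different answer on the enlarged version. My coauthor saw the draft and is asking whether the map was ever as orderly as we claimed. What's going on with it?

The seams come from the enlargement, and they are no reason to doubt your original map. Orientation wraps around, so 1° and 179° are nearly identical, but interpolation and blurring treat them as ordinary numbers and average them to 90°. Your red, horizontal domains straddle that wrap, so each acquires a stripe running through every other orientation, with vertical in the middle. Green and blue lie far from the wrap and escape. The same averaging corrupts the angles around pinwheel centers, which throws off your counter.

Go back to the 64×64 matrix and convert it to a complex field with doubled angles, using z = np.exp(2j * np.deg2rad(theta)). Enlarge the real and imaginary parts separately with bicubic interpolation, recombine them as z_big, and recover the angles with (np.rad2deg(np.angle(z_big)) / 2) % 180. If you saved the elastic net's two orientation components, enlarge those instead, since they also preserve selectivity. You probably won't need the blur, but if you keep it, apply it to the components before converting back.

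Plot with a cyclic colormap fixed at 0 to 180 and interpolation="nearest", then inspect the exported file, because plotting software can reintroduce the seams when it resamples. If the poster has to go right now, a nearest-neighbor enlargement of the original is blocky but entirely faithful.

Report the pinwheel count and any other statistics from the raw map. As a check, the corrected enlargement should give nearly the same count, provided you scale any distance settings in the counter by eight. For your coauthor, add 90° to the original angles, modulo 180, and run the old enlargement again. The seams will jump to the patches that used to be vertical, showing that they follow the numerical wrap. That picture beside the raw and corrected maps should settle it.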